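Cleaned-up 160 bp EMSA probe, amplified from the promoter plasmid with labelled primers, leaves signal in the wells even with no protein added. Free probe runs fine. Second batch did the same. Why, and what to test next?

The likeliest cause is long labelled DNA copied from the template plasmid. In each cycle, primers copying the plasmid run past the end of your 160 bp region, making long labelled strands that can stay annealed to it or to each other. Closely spaced inward-facing primers can also amplify the whole circle alongside the short product, giving a labelled molecule of plasmid length plus 160 bp. This happens with PrimeSTAR GXL, but is less certain with other enzymes. Both kinds survive column or bead cleanup and are too large to enter a native polyacrylamide gel, so every batch would do the same.

Test this by running the probe on a 0.7 to 1% agarose gel beside linearized plasmid, imaging the label before staining if it is fluorescent, or blotting if it is biotin. A sharp labelled band at about plasmid size suggests the full-circle product, and a high smear suggests run-on strands. On your next EMSA gel, also compare probe in loading buffer alone, probe in complete binding buffer, and probe treated with proteinase K and 0.1% SDS.

If long products are responsible, gel purify the 160 bp band, ideally from 5 to 6% native polyacrylamide by crushing and soaking overnight in TE with 50 mM NaCl. For future batches, amplify from a little gel-purified, unlabelled fragment, or cut the plasmid outside the probe region and use only 10 to 100 pg per 50 µL. Run about 25 to 30 cycles with a 10 to 15 second extension. Dilution alone may not stop a full-circle product, and DpnI alone is unreliable here because it won't remove the newly made strands.

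If proteinase K and SDS clear the wells, suspect residual polymerase or other protein, and add that treatment before cleanup. If the signal appears only in binding buffer, something there is aggregating the probe, so make it fresh and omit BSA, poly(dI-dC) and any spermidine in turn. If none of these changes it, spin the probe for 10 minutes at full speed to remove particles or stray beads, flush the wells, and pre-run the gel for 30 minutes.

Gel purification is worth doing whichever you find, as it removes most of these culprits together. Avoid heating or drying the purified probe, since separated strands give extra bands that can resemble shifts.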